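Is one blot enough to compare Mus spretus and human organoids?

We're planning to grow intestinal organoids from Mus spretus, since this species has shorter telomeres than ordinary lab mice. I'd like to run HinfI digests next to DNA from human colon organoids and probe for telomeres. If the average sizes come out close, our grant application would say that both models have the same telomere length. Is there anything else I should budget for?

What catches my eye is that your claim crosses species, so it assumes that the blot overstates repeat length equally in both. Each fragment includes DNA between the last HinfI site and the repeats, and that stretch can differ between genomes.

In C57BL/6-derived fibroblasts, the blot average can be something like 10 kb above the sequenced median. Mouse cells can even run level with human cells while having far less repeat, although the evidence for that stops at a single fibroblast pairing. Those numbers aren't established for spretus or for organoids, so don't simply take 10 kb off your result.

Budget for long-read telomere sequencing with NanoTelSeq. Multiplexing takes 1–10 µg of high-molecular-weight DNA from each organoid line. Put the reads in order, longest at the top, and use only those longer than the running median telomere length plus 100 nucleotides, which reduces truncation bias. Comparing each median with its blot mean will also show you your own gaps.

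In the application, describe the blot as measuring fragment size, and make the claim of equal telomeres conditional on sequencing.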